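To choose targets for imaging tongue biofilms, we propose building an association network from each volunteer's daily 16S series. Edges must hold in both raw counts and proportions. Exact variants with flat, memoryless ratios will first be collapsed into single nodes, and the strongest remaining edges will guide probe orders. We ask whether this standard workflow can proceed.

Colleague's assessment: Normalisation artefacts are the familiar complaint about networks, and requiring both counts and proportions helps, though read counts are themselves relative, so confirm edges with a method built for compositional data. My concern is a cleaning step that removes duplicates by the same property used to detect relationships. Such a filter can swallow the strongest relationships and pass imperfect duplicates as discoveries.

Species that cluster together, your best imaging targets, may track closely enough to become one node. Meanwhile gene copies, their ratio probably shifted by strain turnover, could survive as an impressive edge.

Revise before ordering probes, since ratio behaviour neither proves nor precludes residence in one cell. Treat correlated pairs as candidates, classify both sequences, and look for each in whole genomes of both taxa and their relatives. Collapse a tight pair only when one genome carries both exactly at separate loci. Retain two nodes, however constant the ratio, when each matches a different taxon and fits the other's genomes poorly. Draw the network both ways for close pairs left undecided.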